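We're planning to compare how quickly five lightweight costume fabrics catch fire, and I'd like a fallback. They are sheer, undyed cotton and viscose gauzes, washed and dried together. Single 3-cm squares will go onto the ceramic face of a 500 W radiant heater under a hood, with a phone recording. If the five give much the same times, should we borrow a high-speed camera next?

Check first whether the flame appears while the square is still settling. Your test applies a great deal of heat to very little material, and an event driven that quickly can take no longer than the action that starts it. Sharper timing does little then, since the start itself is blurred.

I suspect that gauze on hot ceramic will be such a case. Its open threads heat rapidly, so fabrics that differ under milder exposure could all seem equally quick, and you would lose your basis for choosing.

If the footage shows that, reduce the heating. Fine grass leaves have this trouble, igniting instantly on a 500 W epiradiator, yet they take about 1–4 s on wire mesh 1 cm above it, at 370–400 °C. Try 2-mm mesh at that distance, and measure the temperature with a thermocouple. Fabric may need another height, so test your lightest and heaviest gauzes. Move the mesh up if either lights immediately, or down if either merely smoulders. Once both flame many frames after placement, secure it and test all five.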